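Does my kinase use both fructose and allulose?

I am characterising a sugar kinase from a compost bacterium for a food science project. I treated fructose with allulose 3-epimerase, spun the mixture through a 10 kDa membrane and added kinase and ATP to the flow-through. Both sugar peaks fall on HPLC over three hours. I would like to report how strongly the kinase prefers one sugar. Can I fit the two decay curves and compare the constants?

Best answer: Hold off on fitting, and first test your flow-through for epimerase activity. If any got through, a kinase that uses only fructose would also empty the allulose peak, because allulose would keep turning into fructose as you consumed it. Your allulose constant could then be describing the epimerase.

1. Add fresh fructose to some flow-through, leave out the kinase, and follow it for the full three hours under assay conditions. New allulose reveals interconversion. Do this regardless of the membrane rating. The added fructose is essential, because a mixture at equilibrium stays put whether or not epimerase is present.

2. If you find activity, remove it by another route, such as capturing a tagged epimerase on affinity resin. Repeat the spike test and check sugar recovery. You can also put epimerase back into one kinase reaction. A peak that now falls faster is probably being consumed indirectly.

3. Measure the sugar phosphates, starting in the first few minutes. Two accepted sugars should normally give two products, so a single product points towards interconversion. Make sure two phosphates are not coeluting, and remember that mass alone will not distinguish epimers. A product that keeps rising after its apparent parent has run out also suggests replenishment.

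4. Give the kinase fructose that has never been exposed to epimerase, and pure allulose in a separate tube. Both are stable and sold commercially, so this is your most decisive experiment. Check that neither the buffer nor the kinase preparation interconverts them.

5. Confirm that sugar lost matches sugar phosphate and ADP formed, relative to a control without kinase.

The evidence for epimerase surviving filtration comes from one sugar-nucleotide system and was inferred from reaction behaviour, so your filtrate may be fine. Until you have excluded interconversion, report only that at least one sugar is accepted. For the preference, measure kinetics on each pure sugar.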